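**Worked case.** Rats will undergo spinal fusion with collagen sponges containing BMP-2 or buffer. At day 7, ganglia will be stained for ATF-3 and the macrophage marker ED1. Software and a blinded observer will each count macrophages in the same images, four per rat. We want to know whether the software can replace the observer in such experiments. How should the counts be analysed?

Observer bias is the obvious concern, but blinding deals with it.

Less obviously, the control animals receive a material of their own, and an active control can lead us to assign a response to the wrong source. Buffer-soaked collagen does summon macrophages to ganglia and nerves it probably never contacts. ATF-3, which rises equally after surgery alone, cannot show that the operation is responsible.

That error, however, requires a claim about why the cells arrived. This comparison is between two readings of one image, and any macrophage recruited by the sponge is present in both. No further group is needed.

Use an ordinary agreement analysis. Plot each paired difference against the pair's mean, and estimate bias and limits of agreement, allowing for repeated images within rats. Accept the software if those limits fall within a tolerance chosen beforehand.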